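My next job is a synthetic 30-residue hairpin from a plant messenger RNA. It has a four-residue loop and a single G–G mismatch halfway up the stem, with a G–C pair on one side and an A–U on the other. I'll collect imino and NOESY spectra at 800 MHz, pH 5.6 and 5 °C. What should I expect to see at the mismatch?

This is a pair that could be assembled either way round, so I shouldn't predict its spectrum from one frozen picture. Interconversion on the chemical-shift timescale blurs resonances, and peaks that ought to be intense may barely appear.

A stem is locally a duplex, and duplex G–G pairs often pass between syn–anti and anti–syn. I suspect mine will too, although the trapping evidence comes from a few short duplexes and my unequal flanks may favour one form. If one dominates, I may get a clear syn NOE. Otherwise both H1′–H8 peaks could be weak, inviting a mistaken anti–anti assignment.

My tentative prediction is broad aromatic lines, weak NOEs and upfield mismatch iminos, perhaps with extra peaks from the neighbours. Two upfield iminos would suit an exchanging Hoogsteen pair with only the anti imino bonded, the exposed syn one lingering in this chilly, acidic buffer.

To find out, I'll order the hairpin with one of those guanines replaced by N1-methylguanosine. If that traps it syn, its C8 should appear around 4 ppm downfield of the stem's anti guanines. I'll trust the analogue as a picture of the natural hairpin only if the syn imino drops out and the other stem iminos hold their positions.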